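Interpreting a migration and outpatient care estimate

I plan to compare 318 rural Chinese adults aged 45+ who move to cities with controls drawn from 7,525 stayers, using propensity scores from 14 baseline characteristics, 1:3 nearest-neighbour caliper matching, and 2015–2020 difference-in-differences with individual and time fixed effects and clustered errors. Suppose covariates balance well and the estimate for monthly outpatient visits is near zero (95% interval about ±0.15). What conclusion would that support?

Start with what the interval excludes. If baseline use is roughly 0.4 visits a month, ±0.15 is a little over a third of that, or about 1.8 visits a year. That precision is plausible for 318 migrants and up to 954 controls, and it rules out large changes while leaving modest ones open.

The main risk is that the groups would have followed different trends anyway, since balance at baseline does not guarantee parallel trends. Later illness might prompt a move, or the pandemic might have affected cities and villages differently in 2020. To hide a large effect, though, such a bias would need to be both large and opposite in direction. Outpatient care in China had substantially recovered by the second half of 2020, so this is unlikely if interviews took place then. Earlier survey waves, if available, would let you check prior trends.

The result would support the conclusion that moving to a city produced no detectable change in average outpatient visits among the matched migrants by 2020, with effects beyond about 0.15 visits a month in either direction unlikely, assuming parallel trends. Report the interval against your actual baseline, and describe the outcome as use of care, since visits alone do not measure need or access.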